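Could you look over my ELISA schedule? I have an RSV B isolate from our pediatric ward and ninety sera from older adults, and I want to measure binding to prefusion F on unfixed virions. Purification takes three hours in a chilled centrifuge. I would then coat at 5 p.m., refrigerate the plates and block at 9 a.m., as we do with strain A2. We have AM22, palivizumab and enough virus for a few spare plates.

The main change I recommend is to replace those 16 refrigerated hours with a short coat at 20 °C. Success with A2 does not predict how your isolate will behave, since many clinical isolates are less stable at 4 °C than at 20 °C. Prefusion F can fall substantially with no drop in total F, which would probably make your sera look weaker than they are.

1. Plan provisionally to dilute the virions in PBS and coat for one to two hours in an incubator set to 20 °C. Block and add sera without a break, as some decay occurs even there. Avoid parking the virus on ice or putting blocked plates in the fridge.
2. Spend the spare plates on a comparison of the two temperatures. Include a starting measurement and holds of 2, 12, 16 and 24 hours. You need the actual 16-hour point, because virus that looks intact at 12 hours may deteriorate afterward.
3. Log the three centrifuge hours as cold exposure. Dot blots taken before and after purification can help reveal an early loss.
4. Give each condition at least three AM22 wells for prefusion F and three palivizumab wells for total F. Subtract the blanks to get P and T, respectively.
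5. Work out P/(P + T) and express it relative to the starting index. A value near one means good preservation, although it does not mean that all the F is prefusion.
6. Select the best-preserved condition that has sufficient T. Your original schedule is acceptable if it holds near baseline. So is a sealed plate at 20 °C for the shortest workable night, if that passes. If both fail, coat on the assay day.
7. Reserve wells for both antibodies alongside the sera on each plate. Measure infectivity by titration if you need it, since inactive virus can retain prefusion signal.

Please do run the pilot. Little is known about this effect on purified, plate-bound virus, and my suggested buffer and coating time still need confirming with your isolate.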